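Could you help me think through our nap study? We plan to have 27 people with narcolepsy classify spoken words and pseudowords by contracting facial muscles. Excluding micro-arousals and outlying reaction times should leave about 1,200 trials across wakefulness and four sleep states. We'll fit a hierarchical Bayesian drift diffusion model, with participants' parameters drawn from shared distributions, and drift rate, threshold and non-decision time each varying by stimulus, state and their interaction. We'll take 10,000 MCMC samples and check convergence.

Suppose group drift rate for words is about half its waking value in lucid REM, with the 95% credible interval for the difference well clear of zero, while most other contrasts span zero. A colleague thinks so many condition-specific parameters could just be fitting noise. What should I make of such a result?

I'll start by counting. Two stimuli and five states make ten cells, so three parameters give 30 group-level values for 1,200 trials. That averages 120 trials per cell, but only four or five per person per cell. Individual estimates will be weak, while group estimates can be useful, because the hierarchy pools participants and carries their uncertainty into the intervals. The 10,000 samples only improve numerical precision.

Could noise produce a halving? With diffusion noise set to one, the standard error of drift is roughly one over the square root of the total decision time observed. At about a second per trial, 120 trials give 0.09 and a sparse cell of 40 gives 0.16. Allowing for participant variation and parameter trade-offs, I'd put the error on a difference at roughly 0.2–0.25. If waking drift is around 1.5, halving it is three or more standard errors. Sparse data should mainly widen intervals, which fits most of your other contrasts spanning zero.

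Pooling across people doesn't automatically protect against picking among contrasts, and a few dozen could easily yield one or two marginal findings. An interval well clear of zero is much harder to get that way, although selection may exaggerate the effect somewhat.

I also wonder whether weak facial responses in REM could mimic slow accumulation. A simple motor delay shifts the reaction time distribution, whereas lower drift stretches its tail and reduces accuracy. Letting non-decision time and threshold vary helps separate these, so the flexibility your colleague dislikes is useful here.

I'd treat the result as credible evidence that word evidence accumulates less efficiently in lucid REM, with the halving as an approximate size. I'd confirm that the model reproduces accuracy and reaction times in those cells, and that no single lucid dreamer drives it. The contrasts spanning zero remain unresolved, so claiming an effect specific to words or lucid REM needs the corresponding direct comparison.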